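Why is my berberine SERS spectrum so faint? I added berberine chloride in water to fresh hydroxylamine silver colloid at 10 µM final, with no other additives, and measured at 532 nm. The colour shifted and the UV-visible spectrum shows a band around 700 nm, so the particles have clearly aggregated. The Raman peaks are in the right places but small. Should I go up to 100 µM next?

Go down to 1 µM. Add 100 µL of 20 µM berberine to 1.9 mL of fresh colloid and measure straight away. Berberine determines which aggregates form, so its signal peaks sharply around 1 µM, is severalfold lower at 10-100 µM and disappears at 0.1 µM. Overdosed silver aggregates too, so seeing that 700 nm band is insufficient. Look for the dose that makes it strongest. The optimum is approximate, and coverage calculations will not pin it down, so check 0.5 and 2 µM as well.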